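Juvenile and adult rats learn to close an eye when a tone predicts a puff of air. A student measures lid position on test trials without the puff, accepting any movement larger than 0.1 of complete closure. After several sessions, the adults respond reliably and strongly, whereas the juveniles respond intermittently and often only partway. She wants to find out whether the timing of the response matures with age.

Question 1: Why might averaging all accepted latencies mislead her?

Answer: Her criterion lets in little spontaneous movements at haphazard times. Juveniles produce fewer learned closures to outnumber them, so their onset and peak averages are pulled harder toward the middle of the analysis window. Immature learning can then pass for immature timing.

Question 2: What should she do instead?

Answer: She should draw amplitude against latency at each age, looking for a low, wide scatter beneath the large, well-timed responses. Most importantly, her principal model must contain the amplitude of each trial, without centering within rat or age:

`latency ~ age + amplitude + factor(session) + (1|rat) + (1|rat:session)`

She fits it once for onsets and once for peaks, provided both ages cover a common range of amplitudes.

Question 3: How should she interpret the outcome?

Answer: An age gap among big responses of similar size is evidence that timing matures. A gap present only before adjustment may come from weaker conditioning. Its disappearance does not prove equal timing, because development could change size and timing together, so she should report both estimates with confidence intervals.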